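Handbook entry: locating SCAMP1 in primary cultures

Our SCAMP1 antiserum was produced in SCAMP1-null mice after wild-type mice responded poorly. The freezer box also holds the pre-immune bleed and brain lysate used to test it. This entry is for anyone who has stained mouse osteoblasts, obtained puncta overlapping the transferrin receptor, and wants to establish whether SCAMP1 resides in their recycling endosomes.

1. Measure every SCAMP in your own osteoblasts first. Blot 25 µg of lysate beside brain and about 2–8 ng of purified standards, adjusted to bracket the signals. This matters most because, when SCAMP1 is scarce, a weakly recognized relative can generate the entire endosomal pattern.

2. Identify the bands using knockouts of tissue that expresses both proteins. A paralog's band survives SCAMP1 deletion, fades in the paralog heterozygote and disappears in its knockout. Null hosts can respond to relatives they express, and the pre-immune bleed cannot reveal this.

3. Stain wild-type, SCAMP1-null and paralog-null osteoblasts together, substituting verified knockdowns if needed. Blots do not predict behavior after fixation. Puncta that remain without SCAMP1 are not SCAMP1, and their loss without a paralog identifies them.

4. Adsorb cross-reactive serum against purified paralog and retest it, since removal may be incomplete. Change cell type if SCAMP1 is undetectable.

5. Record only "antiserum labels recycling endosomes" until validation passes. If SCAMP1 is scarce, name any abundant, recognized paralog as a plausible source.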